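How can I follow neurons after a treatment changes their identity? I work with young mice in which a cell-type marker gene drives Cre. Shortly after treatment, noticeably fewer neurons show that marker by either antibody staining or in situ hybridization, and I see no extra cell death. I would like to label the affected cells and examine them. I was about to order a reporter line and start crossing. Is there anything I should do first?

Stain for Cre, because you may not need that cross. Neurons can contain enough Cre for recombination even after the marker's transcript and protein become undetectable. At your intended injection age, co-stain treated and control tissue and calculate the share of Cre-positive cells lacking the marker. If treatment increases that share without reducing total Cre counts, promptly inject a fast Cre-dependent vector, such as herpes simplex, and keep marker-negative labeled cells in your analysis. Evidence is limited to neonatal mice, so trust your own stain. If Cre has vanished, inject earlier or make the cross.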